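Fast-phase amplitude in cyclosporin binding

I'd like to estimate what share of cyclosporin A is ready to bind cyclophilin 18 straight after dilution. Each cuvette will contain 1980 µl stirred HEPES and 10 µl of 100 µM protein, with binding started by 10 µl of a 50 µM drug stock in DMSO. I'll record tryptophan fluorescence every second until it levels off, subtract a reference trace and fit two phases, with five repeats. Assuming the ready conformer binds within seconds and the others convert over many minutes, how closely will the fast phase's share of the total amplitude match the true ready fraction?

Your final mixture contains 0.5 µM cyclophilin, 0.25 µM cyclosporin and 0.5% DMSO. Besides delivering the drug, DMSO could perturb the protein or its fluorescence. However, appreciable structural effects generally need many times this concentration, and stirring disperses the injected solvent quickly. A matched DMSO addition in the reference removes any small optical step. The solvent does set the drug's starting conformer distribution, but that is the population you are asking about.

The protein is also a consumable binding partner, so the ready conformer could use up sites and shrink the slow phase. Here there is a twofold excess, leaving at least 0.25 µM free, well above a dissociation constant of roughly tens of nanomolar or less. Nearly all the ready drug therefore binds at once, and nearly all the rest binds as it converts. Both routes produce the same complex and the same fluorescence increase per molecule. Incomplete binding should shift the ratio by only a few percentage points.

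Finally, the lamp and cuvette can cause slow signal loss, through tryptophan bleaching and adsorption of protein or hydrophobic drug. An equally illuminated protein reference covers most protein drift, though not drug loss. As a rough illustration, losing a tenth of the slow amplitude would turn a true 50% into about 53%, so losses would have to be substantial to mislead you.

The fast phase's share should therefore match the true ready fraction closely, to roughly five percentage points. Measure its amplitude from the corrected pre-injection baseline so that binding during mixing is included, and divide by the total change at the final plateau. The result describes cyclosporin freshly diluted from your DMSO stock.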